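A tumour biologist would naturally assume that if added exosomes, small vesicles shed by cells, don't speed migration, they don't matter to it. Yet I read that the recipient cells shed their own, possibly saturating the response. Curb that secretion, and donor vesicles can show an effect.

What I take from this is that an addition is only ever measured against whatever the system already provides.

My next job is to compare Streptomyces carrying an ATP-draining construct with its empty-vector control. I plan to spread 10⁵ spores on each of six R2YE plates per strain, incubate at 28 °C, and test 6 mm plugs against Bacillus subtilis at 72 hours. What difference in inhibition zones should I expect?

The construct adds energy shortage, which a culture can also bring on itself, leaving little for the addition to do. The drain corresponds to the donor vesicles, and the probable starvation of a packed lawn to the recipients' own supply. So the zones may look alike, and I could discard a construct that works.

Dense plating can itself turn on antibiotic production, though reports are mixed and I must check our strains. I need no inhibitor, only fewer spores. I'll compare at about 10³ per plate, on 20 mL of R2YE without added phosphate, with 10⁴ and 10⁵ alongside to find where the control switches on. Before accepting a negative, I'll compare extracts by LC-MS, since matching zones can conceal large chemical differences.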